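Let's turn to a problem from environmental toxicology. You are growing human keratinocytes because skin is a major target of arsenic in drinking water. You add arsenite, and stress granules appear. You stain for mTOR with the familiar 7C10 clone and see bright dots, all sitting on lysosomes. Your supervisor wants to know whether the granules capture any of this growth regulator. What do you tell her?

You tell her that you need another antibody. An image shows the mTOR that a particular reagent can detect, and 7C10 favors the lysosomal population. Santa Cruz sc-1549-R can reveal mTOR in granules. Would knockdown have alerted you? No, because you cannot watch a signal disappear if it was never visible.

Both reagents come from rabbits, so lay out twin coverslips for exposed cells, and twins again for controls. One twin gets 7C10 and LAMP1. The other gets sc-1549-R and G3BP1. On each, ask how many times brighter the marked compartment is than the cytoplasm beside it. Resist making a pie chart, because two antibodies share no intensity scale.

Do a pair for Raptor as well. It can depart for granules while lysosomes keep their mTOR staining, so finding the kinase doesn't mean finding mTORC1.

Why do the antibodies differ? Perhaps their epitopes are differently exposed, but that is untested. The evidence is qualitative and cross-reaction is possible, so confirm both patterns by knockdown in your keratinocytes.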